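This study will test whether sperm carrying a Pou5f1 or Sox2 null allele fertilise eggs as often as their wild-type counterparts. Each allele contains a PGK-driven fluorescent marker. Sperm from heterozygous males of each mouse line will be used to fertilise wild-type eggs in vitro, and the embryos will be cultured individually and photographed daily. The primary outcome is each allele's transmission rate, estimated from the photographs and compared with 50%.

Scoring stages will be set separately from each host gene's strong zygotic onset, because PGK reporters can follow that timing. We expect signal from around the 8-cell stage at Pou5f1, but only in blastocysts at Sox2, and will provisionally score morulae and day 4.5 blastocysts respectively. A shared morula endpoint could falsely suggest failed Sox2 transmission.

Transmission will be estimated as t = p/d, where p is the fluorescent fraction and d is the fraction of carriers detectable. Because the timing evidence is limited, we will measure d by genotyping imaged embryos and use stages where it approaches one.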